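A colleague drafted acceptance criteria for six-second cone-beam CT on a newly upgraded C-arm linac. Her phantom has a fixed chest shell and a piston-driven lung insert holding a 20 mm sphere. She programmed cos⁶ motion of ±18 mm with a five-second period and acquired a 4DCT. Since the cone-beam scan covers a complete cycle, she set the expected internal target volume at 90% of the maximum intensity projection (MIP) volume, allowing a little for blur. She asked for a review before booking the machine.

The expected value should be about 5 cc, roughly a third of the MIP. Her allowance assumes that motion only trims the inhale tip. However, a cos⁶ target spends much of its time near exhale, and the rest of a long path is seen from too few angles to form a contourable image. The envelope fails abruptly, even when a full cycle is captured. I recommend rewriting the procedure as follows.

1. Calculate both reference volumes. The static sphere is V = πd³/6 = 4.2 cc. With A = 1.8 cm, the swept volume is V + πd²A/2 = 15.5 cc, which the MIP should approach.

2. Set the expectation by amplitude, which is the essential correction. Through 10 mm, use the MIP volume. At 15 mm and beyond, use about 1.2V. Any setting in between needs its own measurement.

3. Record the waveform and reconstruction. A sinusoid would keep around four-fifths of the envelope at 15 mm, so it cannot stand in for cos⁶. Switching algorithms or choosing another period between four and eight seconds will not rescue the volume. Metal artifact reduction can bring on the collapse at 10 mm.

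4. Segment at −600 HU, then remove artifacts by hand in a fixed lung window.

5. Repeat acquisitions if she adds a period longer than the scan, since volumes can then differ by a few cc.

6. Register on the chest shell and calculate Dice overlap with the MIP contour. Expect a half or less, compared with around 0.8 for an intact envelope. A dense, tidy outline does not show completeness.

7. Add a 60-second scan, which should come within about 1 cc of the MIP.

The supporting evidence covers only one scanner model, one sphere size and periodic motion, so she should step through amplitudes on this linac before fixing tolerances. The report must state that a collapsed contour does not represent the target's travel.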